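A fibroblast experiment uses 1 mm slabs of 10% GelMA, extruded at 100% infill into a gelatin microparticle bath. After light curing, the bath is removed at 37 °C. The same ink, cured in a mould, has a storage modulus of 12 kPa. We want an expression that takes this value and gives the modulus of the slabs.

Begin with what each specimen contains. The casting is continuous gel. The print forms among particles that probably become embedded and melt out, leaving pores regardless of infill.

Write G′(print) = G′(cast)/F, where F is the softening factor.

If printing merely diluted a uniform network, and modulus scaled with concentration squared, then F = (Qprint/Qcast)², where Q is wet mass over freeze-dried mass. Expect prints to swell about twice as much, which gives F = 4 and a modulus of 3 kPa.

However, Q reflects only how much polymer is present, whereas stiffness also depends on how it is connected. Pores interrupt load paths, and curing may be reduced. F can therefore exceed ten, and it must be found empirically.

For planning, take F ≈ 15–20, giving 0.6–0.8 kPa or less. This is an order-of-magnitude guide with limited support. Then determine F directly as cast G′ divided by printed G′, testing about three independent batches of released prints and same-ink castings under identical conditions at 37 °C.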